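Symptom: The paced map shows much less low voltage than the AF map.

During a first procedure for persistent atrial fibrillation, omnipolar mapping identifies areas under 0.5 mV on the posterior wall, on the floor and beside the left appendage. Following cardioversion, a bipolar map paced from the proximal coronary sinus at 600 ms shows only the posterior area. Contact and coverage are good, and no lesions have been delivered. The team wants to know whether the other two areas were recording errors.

Test them at a faster rate before deciding. Slow pacing gives rate-sensitive muscle time to recover, and the large majority of areas lost this way show low voltage again as the rate nears that of AF.

1. Repeat the complete bipolar map at 250 ms, changing nothing else. Reject beats without 1:1 capture, and interrupt pacing for hypotension.
2. Compare points no more than 3 mm apart along the surface, using 0.5 mV on all three maps.
3. Log the posterior area as fixed, since it persisted at 600 ms. Log each of the others as functional if it returns at 250 ms, or unconfirmed if it stays normal.
4. Count both fixed and functional areas as reproduced, but list them separately.

If 250 ms is not tolerated, use the shortest interval that is, and flag the case for separate analysis because areas may be missed. If no fast map is possible, describe the two areas as indeterminate. A returning area is reproducible, but the benefit of ablating it has not been established.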